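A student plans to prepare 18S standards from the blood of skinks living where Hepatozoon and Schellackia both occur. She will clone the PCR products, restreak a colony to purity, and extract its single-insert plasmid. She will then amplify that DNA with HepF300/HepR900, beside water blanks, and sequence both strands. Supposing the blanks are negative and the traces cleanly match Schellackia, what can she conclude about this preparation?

Model answer. Reagent contamination is the obvious concern, but negative blanks give no reason to suspect it.

Declaring something missing after selective processing is often unsafe, because poorly recovered members of a mixture drop from view. Assemblies built first from short reads can omit real gene clusters in GC-extreme bacteria, possibly through library bias or collapsed repeats. With blood DNA, these primers favour eimeriorinids such as Schellackia and can leave accompanying Hepatozoon unseen.

Such masking requires two templates in the tube. A purified clone with one insert supplies only one, whatever the skink carried. She can conclude that the preparation contains a Schellackia insert and no Hepatozoon insert, then quantify it and dilute it as her standard.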